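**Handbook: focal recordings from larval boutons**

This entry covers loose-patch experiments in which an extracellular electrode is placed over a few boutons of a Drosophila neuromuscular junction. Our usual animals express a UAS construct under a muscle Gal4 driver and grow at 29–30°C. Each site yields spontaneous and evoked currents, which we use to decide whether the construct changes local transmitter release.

1. Raise wild-type, heterozygous driver, construct-only and experimental larvae together, because temperature affects both expression and compensation.
2. Divide mean evoked current, including failures, by mean miniature current at each site. This estimates local quantal content.
3. Compare driver with wild type first. In warm-reared animals, the driver can cut quantal size by around a third and lift release by half. These estimates come from sparse whole-muscle data, so measure your own offset.
4. Test experimental animals against the driver, without also requiring a difference from wild type. Lost compensation can put release at the wild-type level, so that rule discards real hits.
5. Compare construct-only animals with wild type, which reveals leak or insertion effects.
6. Retest release defects at 25°C, since heat together with receptor impairment can prevent compensation. Verify expression, because cooling weakens Gal4.
7. Before reporting defective homeostasis, confirm that a similar receptor impairment is compensated under identical conditions. Otherwise, the rearing conditions could explain the failure.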